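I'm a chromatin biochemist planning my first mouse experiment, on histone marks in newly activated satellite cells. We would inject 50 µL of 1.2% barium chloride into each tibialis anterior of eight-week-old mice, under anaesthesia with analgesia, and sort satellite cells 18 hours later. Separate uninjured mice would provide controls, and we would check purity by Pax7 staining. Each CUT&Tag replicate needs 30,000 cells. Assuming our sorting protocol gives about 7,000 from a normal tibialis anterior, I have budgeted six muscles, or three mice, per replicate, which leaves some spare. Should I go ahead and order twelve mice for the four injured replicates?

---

Six normal muscles would give 42,000 cells, so the budget holds only if injured muscle delivers at least 71 percent of the normal yield. At 18 hours, satellite cells are activating but have generally not completed their first division. Proliferation therefore cannot yet replace any that are lost.

That makes the action of barium chloride decisive. It is usually treated as destroying myofibres while sparing their stem cells, but its chemistry is not confined to fibres. Barium blocks potassium channels, and the resulting depolarisation and calcium overload cause widespread necrosis, with damage to capillaries too. Satellite cells sit in the middle of this, exposed to roughly 50 mM barium salt in the injectate and then to dying, poorly perfused tissue. Successful regeneration later shows only that enough survive to expand. A substantial early loss is quite plausible, and debris and inflammatory cells can further reduce recovery during sorting.

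Other concerns are smaller. Pax7 should still be detectable this early, making it a reasonable purity check, although it cannot reveal cells lost before collection. Separate controls avoid the systemic effects of injury on resting satellite cells. Barium can also cause systemic toxicity, but this is a customary dose per muscle, and cell yield is the more likely limit on the order.

If recovery were halved, an illustrative figure, three mice would provide only 21,000 cells. Each replicate would then need five mice, giving 35,000 cells, or twenty mice for the four injured replicates.

Twelve mice carry a substantial risk of falling short, although the size of the shortfall is uncertain. First injure two or three mice and count viable, Pax7-confirmed cells from the actual 18-hour sort. Then place the main order from that yield, provisionally budgeting for about twenty injured animals, with controls additional.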